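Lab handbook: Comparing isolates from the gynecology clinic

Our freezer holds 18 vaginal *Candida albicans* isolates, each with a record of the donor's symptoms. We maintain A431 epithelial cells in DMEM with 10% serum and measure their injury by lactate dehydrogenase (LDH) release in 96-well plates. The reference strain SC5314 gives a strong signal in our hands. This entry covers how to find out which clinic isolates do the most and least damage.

A quick run in serum-free DMEM could label damaging isolates harmless. Most vaginal isolates barely form hyphae in it, whereas SC5314 filaments and kills cells anyway.

1. Grow monolayers to confluence in RPMI-1640 with 10% serum, then serum-starve overnight, so the cells are accustomed to the medium.
2. **Infect in serum-free, phenol red-free RPMI-1640.** This matters most, because RPMI supports the hyphae that damage requires. Serum would add background LDH and cause clumping.
3. Give each well 100 µL of this medium and another 100 µL containing one yeast per 100 epithelial cells. That dose separates isolates, though it has not been shown to be optimal.
4. Incubate for 24 hours at 37°C in 5% CO₂. Look for hyphae and healthy uninfected monolayers to confirm suitable conditions.
5. Spin gently to remove debris, then assay supernatant LDH.
6. Report 100 × (isolate − uninfected)/(SC5314 − uninfected), using same-plate controls to allow for plate variation. Expect roughly 10–30%.
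7. Rank isolates across independent runs, since symptoms predict damage poorly.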